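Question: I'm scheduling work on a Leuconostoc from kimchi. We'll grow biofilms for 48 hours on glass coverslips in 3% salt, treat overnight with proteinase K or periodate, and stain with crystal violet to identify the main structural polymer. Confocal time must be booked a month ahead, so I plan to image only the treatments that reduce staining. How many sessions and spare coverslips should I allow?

Best answer: Your booking rule lets an indirect measurement decide what gets measured directly, although the treatments could change its calibration. Partly degraded material can bind more label than intact material, so a filter that passes only decreases may discard the samples most in need of explanation.

On your coverslips, cutting proteins or sugars might leave an attached layer that holds extra violet. Both treatments could then miss your cutoff, leaving you with an empty microscope slot and the mistaken idea that neither did anything.

Protease and periodate can each intensify staining in a salt-tolerant lactic acid bacterium, perhaps by loosening cells that nevertheless stay put. Whether your Leuconostoc does so needs testing. I would also add DNase I, because DNA may be what supports a two-day biofilm, and salty spent medium needn't stop that enzyme from reducing the stain.

Book one session for each of three independent cultures. For each session, grow duplicate imaging coverslips for the three reagents and their three complete buffer controls, making twelve. Photograph the violet-stained set before dissolving the dye, and image any treatment that shifts the reading either way. If a darker coverslip's partners show equal or lower biovolume than their controls, interpret the rise as altered dye binding.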